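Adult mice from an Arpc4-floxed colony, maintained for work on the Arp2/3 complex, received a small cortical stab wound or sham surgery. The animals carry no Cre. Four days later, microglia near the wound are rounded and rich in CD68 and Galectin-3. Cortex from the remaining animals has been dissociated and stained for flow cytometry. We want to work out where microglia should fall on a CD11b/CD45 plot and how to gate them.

Use the conventional CD11b-positive, CD45-low-to-intermediate gate, leaving room for both signals to rise. This follows from how the signals are produced.

1. A cell's position reflects its surface CD11b and CD45, so the prediction depends on what made it reactive.
2. When microglia develop without Arp2/3, identity markers can fall unevenly as activation markers rise. Limited evidence indicates that such cells can remain CD45-low and split into CD11b-high and CD11b-low populations, making CD11b an unreliable identifier.
3. A floxed allele remains functional without Cre. These mice therefore developed with Arp2/3 intact, and their microglia are responding to a wound.
4. Injury generally preserves or increases CD11b and often increases CD45. CD11b should therefore identify these cells as usual.

Accordingly, select live, single CD45-positive cells, exclude CD3, CD19, Ly6C and Ly6G, and draw the standard gate with the shams as a reference. Report both markers' median intensities for each mouse. As in any injury experiment, interpret the upper CD45 boundary cautiously, because infiltrating macrophages can overlap with reactive microglia.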